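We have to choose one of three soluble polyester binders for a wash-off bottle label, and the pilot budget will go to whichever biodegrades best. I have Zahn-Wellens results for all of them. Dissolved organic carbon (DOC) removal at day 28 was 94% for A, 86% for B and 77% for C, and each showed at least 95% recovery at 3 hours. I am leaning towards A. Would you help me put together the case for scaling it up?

Rank the binders by oxygen uptake, with DOC measured in the same bottles, before committing the budget. Good recovery at 3 hours excludes only rapid sorption of the starting polymer. Fragments formed afterwards may cling to sludge or glass, so A could lead simply because its fragments are the stickiest.

1. Aerate fresh sludge overnight, then wash it. Use 100–500 mg/L suspended solids and 2.5–4 mg solids per mg binder carbon. A convenient start is 100 mg/L solids with 30 mg/L carbon.
2. Prepare replicate sealed bottles for each binder, fitted with pressure sensors and sodium hydroxide CO₂ traps. Include blanks, a biodegradable reference, and toxicity controls containing binder plus reference.
3. Size the headspace to cover the binder's entire oxygen demand plus roughly 1–1.3 mg O₂ per mg solids. Confirm that allowance from the blanks.
4. Incubate for 28 days in the dark at a constant 22–25 °C, measuring initial and final DOC.
5. Convert pressure loss to grams of oxygen with 32ΔPV/(8.314T), using pascals, cubic metres of headspace and kelvin.
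6. Subtract blank uptake, divide by the dose's theoretical oxygen demand and multiply by 100. Use measured chemical oxygen demand if the composition is uncertain.
7. Accept the run if the reference reaches 60% within 14 days, blanks use at most 150 mg O₂/L, replicate relative standard deviation is at most 20%, and final pH is 6.0–8.5. Lower the loading if blanks run high.

Favour a binder that reaches 60% by oxygen, and treat differences within replicate scatter as ties. Biomass formation commonly puts oxygen 10–20 points behind DOC. If a binder falls below 60% with a far greater gap, test its suspect monomers and analyse the residues.

This procedure is not standardized, and a pass cannot prove that every constituent degrades. The evidence for overestimation is also too sparse to support discounting your existing figures by a fixed amount.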